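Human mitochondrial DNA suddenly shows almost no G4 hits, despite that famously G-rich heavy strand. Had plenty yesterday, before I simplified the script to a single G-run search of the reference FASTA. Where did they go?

They're on the other strand. The standard human mitochondrial reference, the rCRS, is written as the C-rich light strand, so the heavy strand's G-runs appear as C-runs in the FASTA. Your simplification most likely removed the search of the reverse complement.

1. Confirm it by counting bases. The reference should be 16,569 bases long, with about 31% C and only 13% G.

2. Run your G-run search on both the reference and its reverse complement. Alternatively, search the reference with the equivalent C-run pattern and label those hits as minus strand, or heavy strand, which saves converting coordinates.

3. Compare the total with yesterday's. If it's still low, check whether you also changed the minimum run length, loop lengths or handling of overlaps. Requiring three Gs per run rather than two removes most mitochondrial candidates.

Since the molecule is circular, append the first 100 bases or so to the end before scanning, then remove duplicate hits, to catch anything spanning the join. Rerun any nuclear sequences you've scanned with the simplified script too, as they'll have lost about half their hits, which is much easier to overlook.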